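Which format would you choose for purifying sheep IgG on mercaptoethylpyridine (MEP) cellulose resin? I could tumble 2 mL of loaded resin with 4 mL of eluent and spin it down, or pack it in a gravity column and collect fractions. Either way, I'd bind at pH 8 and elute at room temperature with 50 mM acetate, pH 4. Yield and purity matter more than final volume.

Although the buffer is identical, one option asks a small, unrenewed volume to unload a great deal of solid. Such a step ends when release and rebinding balance, however much is still attached. Flow keeps shifting that balance towards release. Your tumbled slurry could therefore give a low yield that you would wrongly put down to sheep IgG suiting MEP poorly.

The warning comes from rabbit antibody on MEP magnetic particles. At about 20 mg/mL, a batch step in your buffer can free under a fifth. Stronger acetate and a thinner suspension can help where lower pH doesn't: 0.5 M frees around three quarters, though less purely, probably through buffering or salt effects. Findings differ between labs, and for your porous resin this remains a suspicion.

Since you can tolerate volume and want purity, use the column, collecting until absorbance returns to baseline. Check by IgG assay that the eluate accounts for the feed minus unbound and wash. If you later want tubes, first compare 0.05 to 1 M acetate, pH 4, at your actual slurry ratio, checking albumin by gel, and use the weakest that gives enough.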